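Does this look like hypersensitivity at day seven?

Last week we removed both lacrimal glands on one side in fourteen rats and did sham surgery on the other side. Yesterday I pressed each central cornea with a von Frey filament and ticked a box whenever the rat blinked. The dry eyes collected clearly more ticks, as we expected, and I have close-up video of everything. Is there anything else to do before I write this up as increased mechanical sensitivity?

Yes, rewatch the clips blinded and check when each blink starts. Your ticks may include blinks on filament removal. This early, those can be common enough to push dry eyes above sham even when they blink less during pressure.

Work out each eye's percentage of presses with a blink beginning while the tip is on, and call that sensitivity. List release-only and combined percentages beside it. This reversal isn't widely established, so let your footage decide. If sensitivity falls while the combined figure rises, write "reduced pressure responses with increased release blinking."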